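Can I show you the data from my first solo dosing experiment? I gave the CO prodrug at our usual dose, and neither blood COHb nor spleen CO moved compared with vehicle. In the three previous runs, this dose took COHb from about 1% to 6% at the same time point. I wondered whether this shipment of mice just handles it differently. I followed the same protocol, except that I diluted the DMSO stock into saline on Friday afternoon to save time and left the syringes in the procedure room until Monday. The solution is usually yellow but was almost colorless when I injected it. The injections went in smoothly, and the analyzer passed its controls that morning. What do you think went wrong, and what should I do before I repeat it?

The prodrug most likely released its CO or degraded over the weekend in saline. The lost color and flat COHb both fit, so I wouldn't blame the mice. It's an easy shortcut to get caught by. The flat spleen CO tells you less, because tissue's own CO background can hide what a working dose adds.

1. Discard leftover syringes, and record this run as a probable formulation failure.
2. Dilute some stock freshly and check that it's yellow, ideally comparing its absorbance spectrum with a newly made stock. Replace it if it has faded.
3. Dose two or three mice from this shipment within minutes of dilution, protecting the solution from light, and include vehicle controls. If COHb reaches about 6%, go ahead, even if spleen CO stays flat. Otherwise, try fresh powder and have someone watch your injections and sampling.

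To save time, label tubes and freeze single-use DMSO aliquots on Friday, adding saline just before injecting.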